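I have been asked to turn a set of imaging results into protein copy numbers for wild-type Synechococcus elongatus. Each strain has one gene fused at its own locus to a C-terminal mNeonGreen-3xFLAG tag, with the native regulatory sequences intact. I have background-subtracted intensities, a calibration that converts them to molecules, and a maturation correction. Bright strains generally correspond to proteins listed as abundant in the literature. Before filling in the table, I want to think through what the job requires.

My measurements describe fusions, while the table is meant to describe untagged proteins. With this organism and tag, I should expect the fusion to be scarcer, by about half. That calls for moving my central estimate, which symmetric error bars would not do. Calibration and maturation corrections only account for molecules that exist. Agreement with the literature is no reassurance either, since halving every value leaves a correlation unchanged.

First, I will keep only counts from fully segregated, markerless strains. A retained selection cassette tends to make cells brighter, especially when expression is weak.

Next, I will divide each count by r, the ratio of tagged to wild-type abundance. Wherever r is unmeasured I will use 0.5, doubling the count, and that includes core metabolic enzymes. This is the decision that most affects the table. Support for the default is limited, so my uncertainty must cover both no loss and a loss well beyond half.

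For entries that must be accurate, I will grow tagged and wild-type cultures side by side, about four replicates each, and get r from whole-cell mass spectrometry of the native peptides they share. A common measured factor is justified only if several unrelated proteins give similar ratios.

I will normalize to the bulk proteome and look at binding partners separately. An untagged partner can fall along with the fusion, so using it as a reference could hide the loss. Flux may have shifted too.

Finally, I will compare my corrected numbers, as ratios, with absolute measurements from untagged cells grown similarly, and run westerns for free fluorophore, which would inflate the counts.

Sec-exported proteins get no default correction, nor do fusions that mislocalize, change cell shape or fail to segregate. Another organism, tag or terminus would need its own r. If only a broad ranking is wanted, I can leave the counts alone.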